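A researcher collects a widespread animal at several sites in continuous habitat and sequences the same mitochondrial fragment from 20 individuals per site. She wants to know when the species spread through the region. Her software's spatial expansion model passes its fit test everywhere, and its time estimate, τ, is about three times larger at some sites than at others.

**1. Must the sites have different histories?**

No. If pairwise differences have two nonzero peaks, the model can track whichever dominates locally and still pass. Chance can decide which one dominates.

**2. What should she examine first?**

She should overlay observed and fitted distributions at every site, pool the sites, and check whether the pooled peaks recur within them.

**3. What if two peaks recur?**

She should compare her data with simulations of single and successive expansions, then date each supported peak separately, never averaging τ. Those dates remain provisional, because secondary contact can look similar.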